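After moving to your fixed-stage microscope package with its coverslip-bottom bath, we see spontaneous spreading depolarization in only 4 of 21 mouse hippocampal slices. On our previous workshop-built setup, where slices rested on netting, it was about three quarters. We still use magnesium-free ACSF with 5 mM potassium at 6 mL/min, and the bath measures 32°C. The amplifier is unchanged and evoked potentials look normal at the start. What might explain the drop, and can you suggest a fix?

The likeliest cause is losing perfusion underneath the slice, which alone can explain a drop this large. Netting exposes both faces, whereas a coverslip probably leaves the underside short of oxygen and slows magnesium washout. Surface responses can look normal at first even though the slice cannot sustain the intense activity that triggers spreading depolarization.

Raise the slice 0.5 to 1 mm on nylon mesh, using your old netting if it fits, or fit a dual-superfusion chamber. Leave the support open upstream and downstream so that solution passes underneath, clear trapped bubbles, and use a light harp. Check that the objective and condenser still focus. Alternating mesh and glass with slices from the same animals should give you a good indication within a few days.

Next, check temperature at the slice itself, since an immersion objective can cool it below the bath reading. Withdraw the objective after placing electrodes and try 33 to 34°C. New tubing can also lose oxygen, so keep it short and replace long silicone runs with low-permeability tubing.

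If yield stays low, puff 1 M KCl onto CA1 while recording in DC a few hundred microns away. A propagating negative shift confirms that the tissue and recording are capable, whereas a visible wave without the shift points to a high-pass filter in the acquisition settings. If mesh is impractical, try 8 to 10 mL/min with 350 µm slices.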